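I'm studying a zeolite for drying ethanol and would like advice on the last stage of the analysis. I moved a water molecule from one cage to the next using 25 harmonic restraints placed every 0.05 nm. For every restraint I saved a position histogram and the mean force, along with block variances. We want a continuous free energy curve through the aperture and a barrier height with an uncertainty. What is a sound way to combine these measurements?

A Gaussian process can combine both measurements, provided you estimate its noise along with its smoothness. It is tempting to insert your block variances as known noise. However, a kernel with a single length scale is unlikely to match both a roomy cage and a tight aperture, and binning adds error of its own. Block variances include neither effect. A fit forced to honor them can drive its length scale down and corrupt the barrier.

1. Turn the histograms into unbiased local free energies and the forces into gradients. Call the combined vector y.
2. Compute K, covering values, gradients and their cross terms, from k = w² exp[−(x−x′)²/(2ℓ²)].
3. Define C = K + blockdiag(σf²I, σd²I), with slight jitter. **Both the shared energy variance σf² and the shared gradient variance σd² are free parameters.**
4. Assign wide normal priors to the logs of ℓ, w, σf and σd, guided by your restraint spacing and data ranges. Leave ample room above sampling error.
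5. Account for unknown window offsets with P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹. The matrix H records each energy's window and contains zeros for gradients.
6. Give a No-U-Turn sampler the sum of the log priors and ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ]. Begin with four well-separated chains, 500 warmup iterations and 1,000 draws. You need R̂ under 1.01 and effective sample sizes over 200.
7. Average the resulting curves. Their total covariance Σ is the average conditional covariance plus the covariance among curve means. For aperture position a and cage position c, the barrier variance is Σaa + Σcc − 2Σac.

The benefit is not established for zeolites, so test it on your data. Watch for several modes or ℓ much smaller than 0.05 nm, and overlay a weighted histogram profile where counts are plentiful. Refit with fewer restraints and shorter runs to see that uncertainty rises. The learned noise will probably exceed your block estimates, and even so the barrier's error bar may be too small.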